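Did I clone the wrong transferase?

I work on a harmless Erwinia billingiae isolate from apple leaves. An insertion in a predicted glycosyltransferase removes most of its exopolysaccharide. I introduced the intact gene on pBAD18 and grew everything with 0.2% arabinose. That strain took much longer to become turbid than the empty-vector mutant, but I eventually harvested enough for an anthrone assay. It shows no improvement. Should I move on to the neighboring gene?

The slow growth with the insert stands out, because it suggests that you are making a harmful amount of protein. Too much transferase can leave polysaccharide as low as having none, while uninduced pBAD18 may supply enough. This is sparsely documented and unexplained, but easy to check.

Repeat with no arabinose as a main test, alongside 0.2% and ideally three tenfold dilutions. Keep arabinose out of starters and glucose out of the assay, since glucose suppresses leakage. Include mutant with insert (C), mutant with vector (M), wild type with vector (W), and wild type with insert. Use growth curves to harvest at matching phases, divide sugar by cell density, and compute 100 × (C − M)/(W − M) for percent rescue at every dose.

If uninduced cells recover reproducibly, your gene complements. If the induced insert impairs wild-type growth or production, disregard failure at that concentration. Increase arabinose when rescue is incomplete and the wild type tolerates it. Before switching genes, try yours in single copy under its own promoter.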